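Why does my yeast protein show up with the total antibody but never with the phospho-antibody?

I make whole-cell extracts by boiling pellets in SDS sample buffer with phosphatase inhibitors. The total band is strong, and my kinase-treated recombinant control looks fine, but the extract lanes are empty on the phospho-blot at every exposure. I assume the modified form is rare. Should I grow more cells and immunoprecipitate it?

Check your lysis before scaling up. Boiling cells in SDS can eliminate a phospho-specific band and spare the total band, inhibitors notwithstanding. If that is happening, an immunoprecipitation from the same extract may just concentrate protein that has already lost its signal. Your recombinant control cannot warn you, because it never went through extraction.

1. Divide one culture in two, spin at 4°C, and freeze both pellets immediately in liquid nitrogen.
2. Process one pellet your usual way.
3. Take up the other in about 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, plus protease inhibitors. Beat with 0.5 mm glass beads for three one-minute rounds, chilling in between. Aim for 5 µg of protein per µl.
4. Add SDS loading buffer to this lysate and divide it. Keep half unheated, since this is the sample that matters most. Give the rest five minutes at 95°C.
5. Run about 50 µg of all three preparations on one gel, probe with both antibodies, and compare phospho-to-total ratios. These are relative values and do not give percent phosphorylation.

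If only bead lysis yields a band, your negative depended on preparation. If the heated half loses it, stop heating. If both halves keep it, suspect something else about the hot extraction. If everything is blank, add phosphorylated recombinant protein before lysis to check recovery, and then consider enrichment or other growth conditions.

A real band should be missing from a viable site mutant and from excess unphosphorylated recombinant protein. It should also shift with a tag or truncation and disappear with phosphatase treatment.

The evidence for this problem is limited, its mechanism is unsettled, and the heating split and spike are sensible but unvalidated checks. Most phosphoserines survive brief boiling, so keep your current protocol if it does at least as well.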